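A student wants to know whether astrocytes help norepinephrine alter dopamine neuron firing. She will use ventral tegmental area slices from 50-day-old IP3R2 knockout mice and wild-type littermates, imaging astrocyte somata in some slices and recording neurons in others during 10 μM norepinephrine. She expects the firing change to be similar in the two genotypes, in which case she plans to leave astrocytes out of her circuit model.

Question 1: Would matching firing changes show that astrocytes are unnecessary?

Answer: They would not, because that inference assumes that the knockout silences them. Most knockout somata in this preparation can still respond, with a sustained elevation near one third of the height of wild-type oscillations.

Question 2: What must she establish before interpreting the knockout images?

Answer: She must see her own wild-type astrocytes respond, since they do in some labs and not in others. If hers do not, she needs hippocampal slices as a positive control and can conclude nothing from unresponsive knockouts.

Question 3: How should she measure the remaining signal, and what follows for her model?

Answer: She should select somata at calcium-independent 820 nm, record at 920 nm, and calculate (F − F0)/F0 using pre-drug fluorescence as F0. Responder counts can look almost identical, so she should compare responders' maximum amplitude, first-minute area and shape, expecting roughly half the area to remain. A partial loss cannot exclude an astrocyte contribution, so she should keep astrocytes as a candidate in the model.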